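When does a steady signal conceal a large response? Certain trypanosome mutants accumulate antisense RNA near transcription stop sites. Sequencing the polyadenylated fraction shows this, whereas sequencing all non-ribosomal RNA barely does, probably because plentiful unaffected transcripts drown it out.

Likewise, an antibody that recognises both singly and doubly phosphorylated protein can make an active drug seem useless, because one form builds up as the other disappears. Each assay lumps together things with different fates.

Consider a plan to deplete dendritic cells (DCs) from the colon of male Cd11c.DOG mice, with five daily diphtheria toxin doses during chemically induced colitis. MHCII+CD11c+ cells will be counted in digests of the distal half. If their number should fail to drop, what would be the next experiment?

This count also lumps populations together, so stable members could dilute a loss and expanding ones erase it. Conventional DCs might be the disappearing form, and inflammatory cells the accumulating one. A working protocol would then be abandoned.

In this strain's allergic lung, CD64+ inflammatory DCs can overshoot control levels during repeated dosing, holding up total and CD11b+ counts despite effective depletion. For colon, that is only a suspicion. Test it at the same dose, counting XCR1+ cDC1s, CD26-high cDC2s and CD64+ inflammatory cells separately against toxin-treated wild types with colitis. Validate Mgl2, the lung cDC2 marker, before relying on it. Masking should appear as conventional losses balanced by inflammatory gains, and failure as persisting cDC1s.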